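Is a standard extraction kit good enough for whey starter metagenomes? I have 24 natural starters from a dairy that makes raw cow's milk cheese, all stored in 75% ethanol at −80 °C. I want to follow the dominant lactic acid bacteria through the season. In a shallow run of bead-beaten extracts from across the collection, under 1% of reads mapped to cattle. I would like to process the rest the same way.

Every genome in an extract competes for the same pool of reads, and one cow cell holds about a thousand times as much DNA as one bacterium. This is why raw milk typically gives over 95% host reads and why rare bacteria go unseen in it. For that material, selective host lysis is the better starting point, and ethanol storage does not rule it out.

Your cattle share is under 1%, so the problem is absent. Removing every bovine read would increase your useful data by only about 1%. Depletion can also shift the apparent proportions of bacterial families, and composition is what you want to measure. Carry on with total extraction.

1. Thaw each starter, mix it well, and take the same volume you used for the shallow run.
2. Spin at 16,000 × g and draw off all the ethanol.
3. Extract with your existing kit. Keep bead beating identical across samples, because lactic acid bacteria have tough walls and uneven lysis can look like a change in the community.
4. Spread the sampling dates randomly across extraction batches. Include a blank for each kit and, ideally, a mock community.
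5. Quantify the DNA and prepare all libraries the same way, sequencing the blanks too.
6. Set depth from the least abundant organism you care about. Its expected reads equal its reads per million in the shallow run multiplied by the planned depth in millions.
7. Trim the reads, discard the cattle matches computationally, and classify the rest with Kraken2. Check surprising taxa with BLAST and against the blanks.
8. Estimate species proportions with Bracken and plot them by date.

These will be relative abundances, so add qPCR if you also need to know whether the total bacterial load changed over the season.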